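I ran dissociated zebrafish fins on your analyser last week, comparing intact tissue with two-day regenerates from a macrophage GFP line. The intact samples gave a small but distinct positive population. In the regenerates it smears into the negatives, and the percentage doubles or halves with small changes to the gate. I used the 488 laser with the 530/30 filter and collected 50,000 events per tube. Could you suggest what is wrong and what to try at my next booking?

The likeliest problem is autofluorescence from dying cells, debris and phagocytes in the regenerates, which spreads the negatives into your GFP gate. Your laser and filter are right. At the next booking, I'd work through these:

1. Separate GFP from autofluorescence. Plot 530/30 against a neighbouring detector on the 488 laser, such as 585/42, without compensation. Autofluorescent cells run along the diagonal, while GFP cells sit off it towards the 530 axis, so draw a slanted gate. If you recorded that channel last week, you can try this now.
2. Bring non-transgenic two-day regenerates, prepared identically. Intact fins aren't an adequate negative. If the smear appears in this control, it is background, and if it appears only in transgenics, you probably have real GFP-dim cells.
3. Remove dead cells and clumps. Add DAPI at about 1 µg/ml if there is a violet laser, or a far-red viability dye, and gate live singlets. Keep the scatter gate generous because activated macrophages are large and granular.
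4. Digest more gently. Regenerates are softer than intact fin, so stop as soon as they disperse, wash into cold buffer with 2% serum, and filter at 40 µm. DNase during digestion reduces clumping. Run within an hour or so.
5. Collect more events. At 0.5%, 50,000 gives only 250 positives before any cleanup. Aim for 200,000 live singlets, pooling equal numbers of fins per replicate, though this improves precision rather than separation.

Set the voltage so the negatives are on scale and clear of the noise, use a biexponential display, and keep settings fixed across tubes. Place the gate so that under about 0.05% of the injured negative control falls inside.

If a true continuum remains, recruited or activated macrophages may simply be dimmer. Report bright and dim populations separately, and check the trend by imaging a few fins. A second macrophage reporter in red is the best fallback.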